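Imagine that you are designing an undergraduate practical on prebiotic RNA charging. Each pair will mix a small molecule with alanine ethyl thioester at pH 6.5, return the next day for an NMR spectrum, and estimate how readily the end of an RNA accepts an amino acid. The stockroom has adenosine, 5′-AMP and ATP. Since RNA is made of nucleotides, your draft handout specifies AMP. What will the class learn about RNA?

They will come away thinking that it is much less reactive than it is. Count the ester bonds at phosphorus. In the RNA backbone there are two, but in AMP there is one, and that monoester strongly depresses reaction at the diol, probably by making it less acidic. ATP does poorly too. Diesters such as 3′,5′-cyclic AMP, however, keep pace with plain nucleosides.

So give your students adenosine. You need not protect its 5′-hydroxyl, which picks up very little alanine. Have them mix 20 mM adenosine with 200 mM thioester, amine unprotected, in 0.5–1 M MES at pH 6.5. After 18–24 hours at room temperature, they should find roughly 20–25% ester.

Different laboratories get different results here, so rehearse before term. Put adenosine, AMP and a short RNA duplex in three tubes with the thioester, confirm the pH, and compare yields and positions of acylation. Why a duplex? Single strands also react extensively at internal 2′-hydroxyls. If adenosine is far from the duplex or gives appreciable 5′-ester, build the practical around the duplex. Otherwise, write adenosine into the handout.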